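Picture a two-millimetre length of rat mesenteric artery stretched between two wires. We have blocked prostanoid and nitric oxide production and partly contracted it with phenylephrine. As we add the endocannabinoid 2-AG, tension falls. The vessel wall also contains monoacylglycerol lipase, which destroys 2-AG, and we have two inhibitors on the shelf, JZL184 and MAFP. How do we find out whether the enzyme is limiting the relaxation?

Use 300 nM JZL184 or 30 nM MAFP, and give it 40 minutes before adding 2-AG. Those of you who work with cells will want 1 to 10 µM, just to be safe. But at such levels, the inhibitors can relax this artery themselves. You would see tension fall and credit the wrong compound, or have hardly any contraction left to study. More phenylephrine may lift the trace, but the inhibitor is still acting.

Why is so little enough? These drugs bond covalently to the enzyme, so inactivated molecules accumulate while you wait.

Now, the evidence for exactly where direct relaxation begins is weak. Your first job is therefore to set contracted segments side by side, with inhibitor alone or vehicle, for the time a whole curve requires. If the inhibitor costs you tone, go lower.

Only then step 2-AG from 1 nM to 10 µM and look for greater relaxation with each inhibitor. And if you see none? Wait longer, or measure whether the enzyme is inhibited, before you reach for more drug.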